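Does a stronger drug effect mean a better measurement? In the mouse kidney's urine-collecting funnel, isradipine erases calcium waves that nicardipine spares, although both block L-type calcium channels. Isradipine's impressive result possibly owes something to its blocking T-type channels too. Any inhibitor can appear more effective by acting on a second contributor to the signal.

**Worked case**

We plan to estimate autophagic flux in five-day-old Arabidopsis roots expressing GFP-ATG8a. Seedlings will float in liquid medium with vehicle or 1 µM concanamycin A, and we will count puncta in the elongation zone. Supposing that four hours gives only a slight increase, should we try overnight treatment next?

Overnight treatment might be our isradipine. Concanamycin also disturbs plant membrane traffic, and any reporter spots arising outside autophagy would exaggerate flux. Long exposure alters counts in autophagy-deficient amoebae, but whether it does so in these roots needs testing.

Comparing drugs is a useful cross-check, but a mutant lets us set the time directly. Treat wild type and an atg5 null, both carrying the reporter, with drug or vehicle for 2, 4, 8 and 16 hours. Vacuolar impairment with reproducible wild-type accumulation marks the minimum. The first drug response in the null marks the ceiling, however modest the accumulation. If no time fits between them, change the dose or inhibitor.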